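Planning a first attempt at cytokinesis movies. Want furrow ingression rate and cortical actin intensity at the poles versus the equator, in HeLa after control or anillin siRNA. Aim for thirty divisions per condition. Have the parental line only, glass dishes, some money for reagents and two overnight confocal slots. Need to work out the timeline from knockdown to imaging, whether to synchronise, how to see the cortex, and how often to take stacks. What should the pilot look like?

I'd use the first night to pilot both conditions, unsynchronised, and the second to collect data.

- Seed on day 0, transfect with 10 to 20 nM siRNA on day 1, and image about 30 to 44 hours later at 50 to 60% confluence. Waiting longer accumulates binucleates. Blot a parallel well for anillin.
- Label with 1 µM SiR-XActin for about two hours, without verapamil, and leave it in, as it washes out quickly. Avoid the tighter-binding SiR-actin, which stabilises filaments, shows furrows poorly and can make HeLa bleb even at 100 nM, confounding your knockdown. XActin is gentler but less widely tested, so include a solvent-only well. Transient Lifeact-GFP is the fallback if the cortex is faint.
- Use a 40x or 60x oil objective, 37°C, CO2 and focus lock. Take five to seven planes, 2 µm apart, every 60 to 90 seconds, with transmitted light. Ingression takes roughly ten minutes, so sacrifice positions before time resolution.

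A multiwell glass dish keeps the conditions side by side. About 150 cells per condition over twelve hours should yield thirty usable divisions. If the pilot falls short, add a 2 mM thymidine block for 18 to 20 hours and image from eight hours after release.

Measure furrow width over time and background-subtracted equator to pole intensity ratios in the midplane. Expect oscillating or regressing furrows after knockdown, and score those separately. Proceed if stained controls match unstained ones in shape and blebbing as well as timing. Brief polar blebs in anaphase are normal, but blebbing throughout rounding suggests an artefact. Budget further nights for independent repeats.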